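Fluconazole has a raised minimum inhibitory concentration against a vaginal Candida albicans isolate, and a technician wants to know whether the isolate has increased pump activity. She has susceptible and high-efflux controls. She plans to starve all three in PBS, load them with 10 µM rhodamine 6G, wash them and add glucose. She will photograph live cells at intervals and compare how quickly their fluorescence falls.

**Question 1. Is there a reason to change her loading medium?**

No. Buffer loading becomes a problem with coumarin-tagged azoles, which can leave even susceptible cells unstained unless they are growing in rich medium. Those probes are also active azoles that can increase their own uptake during long exposures. Her dye is rhodamine 6G, which loads well into starved cells because their ATP-driven pumps lack energy. Rich medium could actually cost her the signal. She should proceed as planned.

**Question 2. How should she carry out the measurement?**

1. She grows the three strains under matching conditions, washes away the medium and resuspends them at equal density in glucose-free PBS.
2. She starves them for about two hours at 30 °C.
3. She loads them with 10 µM rhodamine 6G for two hours, washes them in PBS and takes starting images to confirm that every strain is labeled.
4. She splits each suspension, adding glucose to 2% in one half and an equal volume of PBS to the other.
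5. She images fresh samples at intervals for about an hour, keeping the settings fixed.
6. She calculates F as mean cell intensity minus mean background for each image. The fraction remaining is F(t)/F(0), which she averages across independent experiments.

**Question 3. What would support increased efflux?**

The isolate should lose fluorescence faster than the susceptible control after receiving glucose, while its glucose-free half stays comparatively bright. The high-efflux control should also fade quickly, showing that the assay worked. Because all the cells began labeled, and the glucose-free samples account for passive leakage, she can read the extra loss in the ordinary way, as energy-dependent export. This would make efflux a plausible contributor to the reduced fluconazole susceptibility, although it would not exclude other mechanisms, such as changes in the drug target.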